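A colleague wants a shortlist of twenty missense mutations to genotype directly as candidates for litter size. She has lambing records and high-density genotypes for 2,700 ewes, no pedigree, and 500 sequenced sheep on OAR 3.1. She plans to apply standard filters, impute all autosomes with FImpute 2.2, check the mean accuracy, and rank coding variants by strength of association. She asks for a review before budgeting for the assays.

The shortlist depends on which variants reach the association test and how well each is imputed. The plan needs changes on both counts.

First, FImpute can abort chromosome 10 with this input, leaving her without candidates from any part of it. She should remove 70–74 Mb beforehand, which lets the remainder run, and describe that interval as unimputed. Its absence from the shortlist will say nothing about its role in litter size. All other filtered variants should go in.

Second, a good mean conceals regions where calls are poor. One is the major histocompatibility complex, near 25–28 Mb on chromosome 20, where low accuracy may stem from sparse markers or from alignment or assembly errors. Ranking on association alone would treat a mutation there as being just as well measured as any other.

To identify these regions, she should take 100 sequenced sheep at a time, mask them to the array and impute them from the other 400, until all five sets are done. She should then compute the correlation between real and imputed genotypes for each non-array variant and average by non-overlapping 1-Mb window. Windows markedly below the rest, roughly those under 0.7, get a flag, and each candidate is listed with its window's value.

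Switching to Eagle and Minimac3 would keep the autosomes whole with comparable accuracy, but the chromosome 10 interval would still be imputed very badly. That output needs filtering to R² above 0.4. Nearly all windows then exceed 0.9, but about two-thirds of missense variants disappear, along with a third of intergenic ones. That is a heavy price in a search for coding mutations.

I recommend staying with FImpute, making the one exclusion, and adding the window check. She should order the twenty assays only after seeing which candidates carry flags, and count those as weaker leads until they are genotyped directly.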